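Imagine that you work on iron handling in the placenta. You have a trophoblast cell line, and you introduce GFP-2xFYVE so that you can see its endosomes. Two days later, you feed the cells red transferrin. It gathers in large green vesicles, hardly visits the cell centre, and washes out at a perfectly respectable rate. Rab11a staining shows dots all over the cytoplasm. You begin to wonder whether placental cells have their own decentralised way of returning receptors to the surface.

Before you credit the placenta, ask whether your marker built that arrangement. Early endosomes need PI3P to supply the Rab11a compartment around the centrioles, and 2xFYVE occupies PI3P. The outcome can resemble drugging Vps34, the kinase that makes the lipid. The central compartment disappears, yet transferrin gets out on schedule, seemingly by a shortcut from early endosomes. Your washout curve cannot tell those routes apart.

Would faint cells rescue you? You can't assume so, because lower expression can also prevent central accumulation.

So look at the untransfected cell next door. Also prepare cells with GFP alone and with the double C215S probe, which cannot bind the lipid. Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and image the entire cell depth, since clusters can hide under the nucleus. Measure what fraction of Rab11a sits near the centrosome. If only the binding probe scatters it, you have an artefact.

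We know this behaviour from fibroblasts, so trophoblasts need that test. For your portrait of normal cells, omit the probe and stain endogenous EEA1 after fixation.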